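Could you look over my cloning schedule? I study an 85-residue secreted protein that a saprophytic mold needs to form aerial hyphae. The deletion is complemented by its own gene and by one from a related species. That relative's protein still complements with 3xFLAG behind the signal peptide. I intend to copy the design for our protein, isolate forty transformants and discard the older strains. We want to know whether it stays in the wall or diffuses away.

Keep those older strains, because the tagged relative may be your only active fusion. Shared function does not establish shared tolerance of a tag. You are adding about 22 mostly charged residues to a small protein whose end may pack differently, and it could lose all activity while still being secreted normally.

1. Spread your effort across constructs: the planned fusion, a single Strep version and a C-terminal version. Expect less from any insertion near important residues.
2. Size each pilot as n = ln(0.05)/ln(1 − p), rounded up, where p is the fraction of untagged transformants that rescue. If half do, five lines give at least a 95% chance of a rescuer, assuming equal activity.
3. Quantify aerial growth beside wild type, the deletion and the untagged complement. Expand only constructs that rescue. Drop any for which several lines secrete full-length protein but remain flat.
4. If your own protein's fusions fail, image the tagged relative and report it as a surrogate.
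5. Blot wild-type wall, medium and intracellular fractions for the untagged native protein, including compartment markers and a lysis control.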